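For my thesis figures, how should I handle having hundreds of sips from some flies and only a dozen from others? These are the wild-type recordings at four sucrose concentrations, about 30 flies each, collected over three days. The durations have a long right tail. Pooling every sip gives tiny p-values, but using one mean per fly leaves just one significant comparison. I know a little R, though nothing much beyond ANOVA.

I'd fit a mixed model to log sip duration. Pooling treats sips from one fly as independent, which makes those p-values far too small. A mixed model keeps the fly as the replicate while allowing for noisier estimates from flies with few sips.

1. Make one row per sip, with duration, concentration, day and a unique fly ID. Code the last three as factors, and keep the flies with only a dozen sips.
2. Load lmerTest and fit `m <- lmer(log(duration) ~ conc + day + (1|fly), data = d)`. Day is fixed because three levels are too few to estimate a variance well.
3. Check `plot(m)` and `qqnorm(resid(m))` for roughly even spread and a straight line.
4. Load emmeans and run `emmeans(m, pairwise ~ conc, type = "response")` for geometric means and Tukey-adjusted comparisons expressed as ratios. If your question is whether duration rises with concentration, test a trend instead.
5. Plot one dot per fly, showing its geometric mean, with the model estimates and 95% intervals on top. Show sip counts in a separate panel, since they may respond to sucrose too.

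An ANOVA on each fly's mean log duration, including day, is a simpler, defensible alternative and should agree closely. If only one comparison remains significant, report that with the effect sizes.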